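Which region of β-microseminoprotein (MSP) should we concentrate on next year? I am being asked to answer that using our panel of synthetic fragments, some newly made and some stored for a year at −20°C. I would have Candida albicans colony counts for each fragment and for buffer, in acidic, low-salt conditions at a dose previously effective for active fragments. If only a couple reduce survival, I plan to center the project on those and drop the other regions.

Ranking fragments against buffer is the usual route, but it could make me mistake storage history for biology. Whole MSP can appear inactive until EDTA is added, and limited evidence suggests its peptides can lose activity in storage and regain it with EDTA.

I will retest each negative fragment with and without equimolar EDTA, beside buffer and EDTA alone, at the same dose and pH. Recovery may be partial, so I will avoid fine rankings. Any fragment that kills with EDTA, while EDTA alone is harmless, keeps its region on my shortlist.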